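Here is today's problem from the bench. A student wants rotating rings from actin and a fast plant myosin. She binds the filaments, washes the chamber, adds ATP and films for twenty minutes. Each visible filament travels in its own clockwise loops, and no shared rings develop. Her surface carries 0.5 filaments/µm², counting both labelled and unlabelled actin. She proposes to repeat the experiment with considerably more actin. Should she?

Think about when extra actin does harm. At several tens of filaments per square micrometre, the streams created by perfusion seem to become so stable that filaments seldom curve free, and rings come late or hardly at all. Now look at her count. She has half a filament per square micrometre, far below the 5–20 at which collective motion typically starts. There is no crowd to hold a stream together. Her filaments need more encounters, and she should add actin just as she proposes.

Let us go through her next run. First, she confirms that more myosin no longer increases the curvature of single paths. Dividing 115 by that curvature, in degrees per micrometre, tells her roughly the smallest ring diameter to expect in micrometres.

Second, she raises the density towards 15 filaments/µm². About 2.4 µM unlabelled filamentous actin, spiked with a little labelled actin, is a sensible first mixture. She verifies the result by dividing the fluorescent count by the field area and then by the fraction labelled.

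Third, she keeps her order of additions, with binding in the absence of ATP, then a wash, then ATP. She has no need to introduce methylcellulose, which can unsettle rings.

Fourth, she records for 15–20 minutes from the moment ATP goes in, keeping the light dim. She counts rings after the ten-minute mark, because some of the earliest fall apart.

Finally, she makes sure that the rings stay put and rotate clockwise, allowing for around one filament in ten going backwards. Should she still see only solitary loops, she adds more again. Only if lasting streams appear would she cut back and inspect the wash.

We do not know the minimum density for rings, and our target comes mostly from a single motor. Stepping upwards through a few loadings will show her where her own preparation starts to work.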